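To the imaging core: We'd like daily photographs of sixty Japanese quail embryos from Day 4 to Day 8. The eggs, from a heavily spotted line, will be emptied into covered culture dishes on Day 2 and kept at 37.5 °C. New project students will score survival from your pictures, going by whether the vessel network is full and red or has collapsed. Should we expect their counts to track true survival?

Novices scoring vessels from photographs can undercount life when something lies between the camera and the detail. In candled spotted eggs, a living embryo may show no vessels and be written off, probably in part because the shell's markings cover them.

For that to happen, the shell has to be in the light path, and yours will be gone two days before our first picture. The vessels will lie exposed on the yolk, red against yellow, where a beginner can easily tell a filled network from a drained one. Expect the counts to follow survival closely, and have the students score the vessels as you've planned.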